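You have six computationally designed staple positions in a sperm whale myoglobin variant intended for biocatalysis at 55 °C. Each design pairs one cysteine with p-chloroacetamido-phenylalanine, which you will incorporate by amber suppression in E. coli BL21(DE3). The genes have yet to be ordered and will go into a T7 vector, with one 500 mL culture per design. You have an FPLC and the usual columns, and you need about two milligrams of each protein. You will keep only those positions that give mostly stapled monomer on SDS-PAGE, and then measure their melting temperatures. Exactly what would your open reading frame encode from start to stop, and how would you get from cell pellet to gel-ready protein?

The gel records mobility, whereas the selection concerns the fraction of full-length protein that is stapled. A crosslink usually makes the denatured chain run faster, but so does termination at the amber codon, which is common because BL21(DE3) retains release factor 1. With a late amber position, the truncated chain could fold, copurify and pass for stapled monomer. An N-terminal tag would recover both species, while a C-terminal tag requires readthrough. Choosing between tags this way assumes that a tag only determines which chains are recovered. With an alkylating group in the protein, could it also change their fate? Histidine can attack haloacetamides slowly, and nickel capture brings many exposed tags and unclosed staples together. Any resulting dimer would count against the position.

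The extent cannot be predicted from those principles. What has been found experimentally is that the His-tag and nickel route can yield dimers and oligomers from designs that are largely monomeric when made untagged. This rests on narrow evidence, with no established mechanism. Cleaving afterwards would not undo links between the protein cores, whereas truncation is readily recognized by mass.

Encode Met, the variant with its cysteine and TAG codon, then TAA, leaving it untagged to lower the risk of discarding good sites. Sonicate in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0. Clarify, bind to SP Sepharose and run a gradient to 500 mM NaCl, confirming full-length fractions by mass. Concentrate, leave overnight near pH 8.5 for staples to close, and exchange into pH 7 phosphate for the gel.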